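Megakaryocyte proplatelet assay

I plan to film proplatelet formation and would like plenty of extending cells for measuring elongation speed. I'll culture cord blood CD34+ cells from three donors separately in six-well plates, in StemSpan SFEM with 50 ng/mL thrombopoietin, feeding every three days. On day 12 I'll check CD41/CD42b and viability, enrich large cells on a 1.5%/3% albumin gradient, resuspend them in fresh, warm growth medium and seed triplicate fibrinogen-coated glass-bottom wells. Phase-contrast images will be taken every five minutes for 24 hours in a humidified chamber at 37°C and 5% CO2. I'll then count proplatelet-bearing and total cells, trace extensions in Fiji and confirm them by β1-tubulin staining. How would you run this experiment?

Your yield of extending cells will depend largely on the starting material. Cord blood progenitors expand well, but their megakaryocytes tend to be smaller, lower in ploidy and less productive of proplatelets than adult ones. They can still express CD41 and CD42b, so a good day-12 profile will not guarantee abundant extension, and the gradient may recover relatively few large cells.

That would matter greatly for platelet production, but measuring speed requires only enough traceable extensions. As a rough illustration, if 5% of cells extend, filming 1,000 cells across a donor's three wells gives about 50 candidates. You already enrich for the larger cells and watch for a full day, so I would not change the source on that account. The speeds will describe cord-derived cells, which suits your stated aim.

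Timing could vary between donors, but days 12 to 13 are a reasonable window, and separate cultures will keep a slow donor from being hidden. Fresh medium should not prevent extension, since mature megakaryocytes can form proplatelets without conditioned medium, and continued thrombopoietin is compatible with this. Fibrinogen engages αIIbβ3, supports proplatelet formation and helps keep cells in the focal plane.

The imaging also fits the process. At roughly a micrometre per minute, a tip moves about five micrometres between frames, which is enough to measure and easy to follow. Brief pauses and retractions will be averaged into a net speed. Phase contrast needs little light, the chamber controls evaporation and pH, and β1-tubulin staining helps distinguish proplatelets from actin-rich spreading protrusions.

I would go ahead as planned. A modest extending fraction is the main remaining risk, but I am reasonably confident that you will have enough cells to measure elongation speed.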